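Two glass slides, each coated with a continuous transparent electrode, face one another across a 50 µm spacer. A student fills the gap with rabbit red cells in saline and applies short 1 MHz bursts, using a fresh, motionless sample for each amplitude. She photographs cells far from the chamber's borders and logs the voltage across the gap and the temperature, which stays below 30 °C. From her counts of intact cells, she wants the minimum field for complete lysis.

A cell ruptures when its local field induces a sufficient voltage across its membrane. Survival counts therefore depend on both the applied voltage and the field where each cell ends up.

Position can change through dielectrophoresis, whose force is proportional to r³ Re(K) ∇|E|², where r is cell radius and K describes its polarisability relative to the medium. In saline at 1 MHz, Re(K) is negative. Over interdigitated strips, resting cells consequently migrate to the weak-field strip centres, and thresholds must be measured with flow carrying them across the edges.

Here, however, the electrodes are continuous facing plates. Away from the borders, potential varies linearly across the gap d, so E = V/d everywhere. The applied field has no gradient and offers no refuge. Her stationary counts are valid as they stand.

She should plot the intact fraction against amplitude and take the lowest setting that reproducibly leaves no survivors. For a sine wave, the peak field is Vpp/(2d), so each volt peak to peak corresponds to 10⁴ V/m. She should report that threshold with the frequency, burst duration and buffer.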